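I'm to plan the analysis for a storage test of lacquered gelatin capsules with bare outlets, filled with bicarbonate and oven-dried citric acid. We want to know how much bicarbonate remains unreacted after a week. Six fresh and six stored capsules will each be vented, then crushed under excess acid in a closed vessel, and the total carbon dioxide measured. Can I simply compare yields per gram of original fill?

A slowed gas source behind a seal that softens in water makes me pause. Delay gives such a seal time to weaken, which is probably why drying the acid makes these capsules burst so much more feebly.

Mine may well share that weakness. To bias this result, though, the outlet would have to decide when the measurement ends, and I'm crushing the shells. Excess acid converts all the surviving bicarbonate, however slowly the intact capsule would have fired.

The simple comparison stands. I'll read each vessel at its plateau, divide by original fill mass, and report the stored-to-fresh ratio with a confidence interval.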